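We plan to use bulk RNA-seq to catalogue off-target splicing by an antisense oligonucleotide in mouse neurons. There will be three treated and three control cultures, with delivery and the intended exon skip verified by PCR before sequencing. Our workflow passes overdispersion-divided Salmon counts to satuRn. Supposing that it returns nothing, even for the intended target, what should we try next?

Poor uptake would be most people's first thought, but your PCR will have excluded it. That leaves an analysis assembled from separately sensible parts. A preprocessing step and a test can each be sound and still work badly together, because they make different assumptions about the numbers passed between them.

In your workflow, division can degrade satuRn's ordering of candidates. The suggested reason, still untested, is that it changes each transcript's fraction of the gene total. Undoing it probably won't fill an empty list, though, because satuRn has little sensitivity with three cultures per group. Relaxing the threshold would risk cataloguing false off-targets.

Change the test next. Keep the divided counts, filter and normalise them, and run glmQLFit followed by diffSplice in edgeR 4.6 or later, which should offer much more power with controlled false discoveries. Division also benefits limma and DEXSeq, but scarcely DRIMSeq. If you retain satuRn, feed it raw estimated counts. Reports from other labs are inconsistent, so check that diffSplice recovers your intended skip, provided that isoform is annotated, and confirm several new hits by PCR.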